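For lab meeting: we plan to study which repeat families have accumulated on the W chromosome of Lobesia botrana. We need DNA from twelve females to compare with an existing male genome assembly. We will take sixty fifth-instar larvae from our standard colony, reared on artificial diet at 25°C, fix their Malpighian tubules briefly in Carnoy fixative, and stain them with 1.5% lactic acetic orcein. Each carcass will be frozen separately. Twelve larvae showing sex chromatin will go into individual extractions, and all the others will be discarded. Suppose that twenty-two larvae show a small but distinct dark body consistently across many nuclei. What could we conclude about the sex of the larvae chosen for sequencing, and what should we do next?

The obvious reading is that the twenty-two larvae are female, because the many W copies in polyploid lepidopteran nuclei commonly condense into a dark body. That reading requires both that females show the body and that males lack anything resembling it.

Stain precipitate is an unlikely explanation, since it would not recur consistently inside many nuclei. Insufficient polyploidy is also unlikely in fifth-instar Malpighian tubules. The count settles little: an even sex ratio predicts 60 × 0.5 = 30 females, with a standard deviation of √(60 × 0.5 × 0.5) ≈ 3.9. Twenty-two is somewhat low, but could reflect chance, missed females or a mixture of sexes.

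Which scoring error would actually matter for this purpose? Only positives are sequenced, so the plan does not need every female to show a body. A female whose W chromatin is too small or dispersed to see is simply discarded, and twenty-two positives still leave ten more than required.

The harmful error would be a male with a distinct body in nucleus after nucleus. Males have no W, so that would require another large heterochromatic block. If such a block were general to the colony, almost every larva would be positive, whereas most are negative. One confined to certain individuals is conceivable, but nothing described points to it, and the ordinary W accounts for the observation. The evidence lies in the body's consistency across nuclei, which its modest size does not weaken.

The selected larvae can therefore be regarded as female with high confidence. The thirty-eight negatives may include overlooked females and should not be reported as confirmed males. The next step is to extract DNA separately from twelve clear positives and proceed to sequencing and comparison with the male assembly, with the plan unchanged.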